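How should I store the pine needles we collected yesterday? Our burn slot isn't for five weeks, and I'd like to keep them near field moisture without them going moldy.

Freeze them in airtight bags at about -20 °C, today if you can. Five weeks is long enough for damp needles to mold in a refrigerator, whereas freezing stops growth and retains the water.

1. Mix the collection, keeping green needles and dead litter separate. Weigh three subsamples of 20 to 50 g, dry them to constant mass (usually about 24 hours at 105 °C), and reweigh. Water lost divided by dry mass is your reference moisture content.

2. Pack the rest in single-burn portions, with a few spares. Use heavy freezer bags, press out the air gently and double-bag them. Avoid a hard vacuum, which can break needles and puncture the plastic.

3. Label and weigh each bag so that you can check for water loss later. Spread the bags out to freeze quickly, ideally in a manual-defrost chest freezer, since defrost cycles draw moisture out of the needles.

4. Thaw them sealed in the refrigerator for a day or two before the burn, turning them occasionally. Any frost inside came from the needles, so let it soak back in.

5. Bring each bag to room temperature before opening it, and take another moisture sample as you build the fuel bed. Needles can dry noticeably within an hour in room air, so open only what you're about to burn.

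Freezing has little effect on dead litter, but it damages cells in green needles and can change how they release water and terpenes. If you're studying live-fuel ignition or VOC emissions, try to collect a fresh comparison batch a day or two before the burn and refrigerate it.

If you have no freezer space, air-dry dead litter and store it in paper bags. Two or three days before burning, mist it with enough water to restore the target mass, then seal and refrigerate it, turning daily. Rewetting won't restore green needles, so give those priority in the freezer.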